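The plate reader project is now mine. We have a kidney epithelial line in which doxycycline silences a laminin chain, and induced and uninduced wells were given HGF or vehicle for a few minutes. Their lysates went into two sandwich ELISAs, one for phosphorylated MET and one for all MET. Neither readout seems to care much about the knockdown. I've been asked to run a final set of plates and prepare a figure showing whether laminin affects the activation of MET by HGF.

What does the total ELISA actually count? It sees MET from the whole lysate, including molecules that were inside the cell and never met HGF. Losing laminin could change the share on the surface while the total stays put. Fewer exposed receptors, each more heavily phosphorylated, could give these same flat readings. Using a plate reader doesn't get me around that, so the final run needs a surface measurement.

First, I'll seed three matched sets for each condition: vehicle, HGF and surface labeling. The labeling set must stay unstimulated, since HGF draws MET inward and I need the starting pool.

Second, I'll run the two ELISAs as before, within their standard curves. R will be phospho-MET over total MET, less the vehicle ratio.

Third, I'll chill the intact labeling set and apply membrane-impermeable biotin from the same side that receives HGF. After quenching and lysis, I'll save some input and capture the rest with streptavidin. Blotting gives me S, captured MET over captured transferrin receptor. MET per unit of input protein gives me T.

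Fourth, I'll make sure that a sample without biotin is blank, that a cytosolic protein isn't captured, and that transferrin receptor holds steady after induction. Parental cells given doxycycline will cover effects of the drug itself.

Fifth, I'll scale R, S and T to the uninduced wells in each experiment and calculate R × T/S before averaging anything. The figure gets three panels: overall phosphorylation, surface MET and phosphorylation per surface MET.

The precedent is slim, coming from a different receptor in culture, so MET may not move at all. If it does, I'll restore laminin expression and look for reversal. I'll also call the corrected number an index, since it assumes that signal scales with the initial surface pool and can't prove direct regulation. Whether the cells behave differently is a question for a scattering assay.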